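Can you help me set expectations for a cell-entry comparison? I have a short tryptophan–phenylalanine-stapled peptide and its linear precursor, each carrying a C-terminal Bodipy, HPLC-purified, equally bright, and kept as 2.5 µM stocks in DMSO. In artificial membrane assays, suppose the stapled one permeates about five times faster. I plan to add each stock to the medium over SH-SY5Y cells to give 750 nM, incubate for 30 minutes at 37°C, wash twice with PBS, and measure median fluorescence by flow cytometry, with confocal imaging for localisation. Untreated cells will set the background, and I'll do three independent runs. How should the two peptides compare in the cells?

I'll follow the peptide from the stock tube. Getting 750 nM from 2.5 µM is only a 3.3-fold dilution, so the medium will contain 30% DMSO. Cells generally tolerate around 0.1 to 0.5%, and 30% for half an hour at 37°C will cause severe osmotic stress and membrane damage. I could worry about toxicity from the labelled peptides themselves, but at 750 nM that is probably minor beside the solvent.

Next, both peptides can enter through damaged membranes, bypassing the barrier that the staple helps to cross. The PBS washes then remove detached cells and let free peptide leak out, leaving Bodipy lodged in internal membranes. My final median would mostly measure retention in injured cells, and confocal localisation would be equally misleading. Untreated cells would correct only for autofluorescence.

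As written, I expect damaged cells stained by both peptides, probably with a compressed difference that says little about permeability. I would remake the stocks at about 750 µM, giving 0.1% DMSO (or at least 150 µM, giving 0.5%), and include a matched vehicle control and a viability dye. Then I would expect the stapled peptide to be brighter, though not necessarily fivefold, because endocytosis, membrane binding and proteolysis also contribute.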